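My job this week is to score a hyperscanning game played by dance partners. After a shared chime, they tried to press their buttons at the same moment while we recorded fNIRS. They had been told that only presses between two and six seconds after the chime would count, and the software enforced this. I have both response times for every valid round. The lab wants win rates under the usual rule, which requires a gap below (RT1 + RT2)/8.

Closely matched presses can come from anticipation or from two immediate reactions to one cue. The latter inflates wins when racing is allowed, which is when I would narrow the margin below 1.6 s, an adjustment with mixed results across labs. Here every valid press took at least two seconds, so immediate reactions could never win and the adjustment would change nothing. I will confirm that minimum in the log, count wins with |RT1 − RT2| < (RT1 + RT2)/8 as requested, and report each pair's rate.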